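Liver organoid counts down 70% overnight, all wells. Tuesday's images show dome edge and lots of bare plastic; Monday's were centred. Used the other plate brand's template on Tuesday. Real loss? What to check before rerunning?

It's probably not a real loss. The other brand's template most likely shifted the imaging position, so you counted only part of each dome. Well spacing is usually standard, but offsets and bottom height can differ, which affects both framing and focus.

Before rerunning, look at the plate on an ordinary microscope at low power. If the domes are attached and full of intact organoids, reload Monday's template and image two or three wells. Check the centring, and match the objective, Z range, exposure and analysis thresholds to Monday's. Finding the same distinctive organoids on both days is the quickest confirmation. If those counts recover, reimage the whole plate today, record the actual time, and exclude Tuesday's original counts. Don't scale them up, because organoids are rarely spread evenly through a dome.

If the domes are missing, torn or floating, they may have been dislodged during a feed. Floating ones can usually be collected with a wide-bore tip and re-embedded, although that breaks the time course. If they are in place but the organoids look dark and fragmented, check the latest medium batch and the incubator log.

For future runs, save a template named for this exact plate, and tile the whole dome with some margin so that a small offset can't change the count.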